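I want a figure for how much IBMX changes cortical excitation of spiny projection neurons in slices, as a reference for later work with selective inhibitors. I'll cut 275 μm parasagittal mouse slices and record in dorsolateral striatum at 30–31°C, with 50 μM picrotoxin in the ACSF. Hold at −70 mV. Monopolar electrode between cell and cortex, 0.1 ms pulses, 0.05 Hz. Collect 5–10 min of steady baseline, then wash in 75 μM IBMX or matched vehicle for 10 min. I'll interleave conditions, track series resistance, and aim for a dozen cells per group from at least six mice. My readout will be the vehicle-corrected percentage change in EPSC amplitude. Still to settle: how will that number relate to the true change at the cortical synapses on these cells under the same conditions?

Let's draw what the electrode reaches. Between the cell and cortex we recruit descending cortical axons, but probably some thalamic branches too, and picrotoxin removes neither. Our percentage is therefore an average of the two inputs' changes, weighted by their shares of the baseline EPSC.

How far could that move us? The placement favours cortical fibres, so take a rough thalamic share of a quarter. If cortical responses rose by 80% and thalamic ones by 60% or 100%, we would read 75% or 85%, an error probably smaller than our uncertainty from a dozen cells. To read 60%, we would need thalamic synapses to ignore IBMX altogether. That seems unlikely, because IBMX inhibits many phosphodiesterases and blocks inhibitory adenosine receptors, actions that should favour release from both sets of terminals.

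Next we check timing. With ordinary perfusion, the bath exchanges in roughly a minute or two, and a small, permeant drug should reach our cell within several more. Averaging the whole application would dilute the effect, but the last two or three minutes give us six to nine sweeps representing a ten-minute exposure.

So we should expect the vehicle-corrected figure, most likely an increase, to match the true cortical change in direction and approximate size, with little distortion from thalamic fibres. It is a reasonable reference for the selective inhibitors under the same conditions. Because it captures IBMX's whole effect, including adenosine antagonism, those inhibitors need not reproduce all of it.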